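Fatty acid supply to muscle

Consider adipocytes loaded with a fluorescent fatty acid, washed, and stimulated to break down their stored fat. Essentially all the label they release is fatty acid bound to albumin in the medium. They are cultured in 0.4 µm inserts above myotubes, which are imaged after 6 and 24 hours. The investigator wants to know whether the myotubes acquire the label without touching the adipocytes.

Inserts can miss transfer when lipid may travel in large vesicles or droplets, which is why an unknown carrier calls for a parallel test with unfiltered conditioned medium. Here the carrier is albumin, which is only several nanometers across and passes readily through the pores. The insert experiment is suitable as designed.

Subtract the background of unlabeled myotubes, use the final adipocyte wash to check for dye carryover, and confirm with confocal stacks that the fluorescence is intracellular. A signal that passes these checks demonstrates transfer without contact.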